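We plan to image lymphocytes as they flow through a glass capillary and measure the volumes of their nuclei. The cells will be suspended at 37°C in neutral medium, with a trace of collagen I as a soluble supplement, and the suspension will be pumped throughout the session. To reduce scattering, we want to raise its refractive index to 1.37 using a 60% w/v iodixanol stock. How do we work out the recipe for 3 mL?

The usual approach is to mix everything in one tube, which fails when collagen has to gel. Even 3% iodixanol keeps neutralized collagen I liquid through half an hour at 37°C. Here, however, collagen is a soluble supplement in a suspension that must keep flowing. Nothing depends on a gel, so only the dilution needs deriving.

The medium has an index near 1.335, and dissolved iodixanol adds to it. Assume that the increase is linear, at 0.0016 for each percent w/v, and that the trace of collagen contributes negligibly. At a concentration of c percent, the index is then n = 1.335 + 0.0016c.

Solving for the target gives c = (1.370 − 1.335)/0.0016, or about 22%.

All the iodixanol comes from the stock, so its volume V satisfies 60 × V = 22 × 3 mL. This gives V = 1.1 mL, leaving 1.9 mL for medium, supplement and cells.

Combine those volumes directly, keep the mixture isotonic, fine-tune it with a refractometer and load the capillary.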